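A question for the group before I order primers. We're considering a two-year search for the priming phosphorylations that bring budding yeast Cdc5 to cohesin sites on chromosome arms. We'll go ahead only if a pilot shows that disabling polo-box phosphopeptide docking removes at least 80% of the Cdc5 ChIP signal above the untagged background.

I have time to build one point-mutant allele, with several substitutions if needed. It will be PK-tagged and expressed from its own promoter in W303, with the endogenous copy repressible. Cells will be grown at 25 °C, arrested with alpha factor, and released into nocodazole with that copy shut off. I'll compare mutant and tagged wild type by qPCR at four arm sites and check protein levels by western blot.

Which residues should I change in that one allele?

My starting point is the phosphate-binding pincer, H641 and K643 in Cdc5, corresponding to H538 and K540 in human Plk1. Changing these to alanine and methionine is the standard way to disable docking. But that choice rests on an isolated polo-box domain binding a short phosphopeptide. On chromatin, Cdc5 may meet clustered phosphosites and additional contacts on cohesin, so weak residual binding could still give substantial crosslinked signal. With an 80% threshold, a partly disabled domain could wrongly cancel the project.

I therefore want to weaken recognition of the peptide as well as its phosphate. W517, equivalent to Plk1 W414, helps recognize the serine immediately before the phosphorylated residue and is untouched by the pincer substitutions. Changing it to phenylalanine attacks that second contact while keeping an aromatic side chain.

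Could I overshoot? The Cdc5 polo-box also binds partners such as Dbf4 through a separate, phosphorylation-independent surface. Deleting or unfolding the domain would remove both kinds of binding and could launch a search for phosphosites that don't matter. That argues against adding the hydrophobic substitutions V518A and L530A. W517F carries some folding risk too, but it is conservative and lies in the groove I mean to disable. The planned western will reveal reduced abundance, although it cannot prove correct folding.

Poor growth is not a strong objection, because the endogenous copy supports the strain until shutoff. Nocodazole holds both strains before Cdc5 is needed for mitotic exit, and 25 °C should favor folding.

I would build W517F H641A K643M. I am fairly confident that this is the best single allele for testing phosphopeptide docking, without assuming the ChIP signal will fall. Before ordering primers, I would check those three positions against the translated W303 sequence.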